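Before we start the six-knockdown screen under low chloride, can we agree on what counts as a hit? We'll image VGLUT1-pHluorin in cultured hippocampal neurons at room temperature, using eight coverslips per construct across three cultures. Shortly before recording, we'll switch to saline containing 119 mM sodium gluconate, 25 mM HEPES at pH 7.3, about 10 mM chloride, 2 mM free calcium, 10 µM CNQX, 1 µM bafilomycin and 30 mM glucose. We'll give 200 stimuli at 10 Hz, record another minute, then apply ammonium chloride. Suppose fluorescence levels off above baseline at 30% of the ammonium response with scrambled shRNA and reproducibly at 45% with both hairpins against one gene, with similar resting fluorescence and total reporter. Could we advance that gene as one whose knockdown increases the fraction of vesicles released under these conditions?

VGLUT1-pHluorin brightens whenever its surroundings become less acidic, so a higher plateau could ordinarily mean more exocytosis, slower retrieval or slower reacidification. The last is particularly relevant because chloride influences vesicle acidification. Here, however, bafilomycin blocks the proton pump. A vesicle that has fused stays bright whether or not it is retrieved, and fusing again adds nothing. Differences in endocytosis or chloride-dependent reacidification therefore drop out, leaving the cumulative share of reporter released at least once.

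An incomplete block after brief exposure could let those differences back in, but 1 µM is a standard, rapidly effective concentration, and residual pumping should make the signal decline during the minute after stimulation. Conversely, proton leak from unfused vesicles could brighten them without release, but that should produce continuing upward drift. A signal that levels off argues against either being large enough to explain fifteen percentage points.

The normalisation could mislead if knockdown changed the surface pool, resting vesicle pH or reporter expression. Similar resting fluorescence and total reporter make those explanations unlikely. Low chloride can weaken or reverse inhibition and encourage extra firing, but CNQX suppresses the recurrent excitation needed to sustain it. Gluconate binds calcium, but the stated 2 mM is already the free concentration. Finally, agreement between two hairpins, reproduced across the three cultures, makes an off-target effect or an unusual preparation improbable.

The measurement does not distinguish a larger recycling pool from faster recruitment during 200 stimuli, but the proposed claim holds in either case. The gene can be advanced with high confidence as a hit whose knockdown increases the fraction of vesicles released under these conditions, from about 30% to 45%.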